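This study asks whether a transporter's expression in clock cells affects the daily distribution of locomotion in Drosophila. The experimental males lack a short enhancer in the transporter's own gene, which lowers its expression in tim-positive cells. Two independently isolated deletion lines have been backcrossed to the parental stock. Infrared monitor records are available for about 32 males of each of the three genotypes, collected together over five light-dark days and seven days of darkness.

Expression was altered by removing a native enhancer, so none of these flies makes a Gal4-driven protein. That determines the controls. Had the transporter been overexpressed with tim-Gal4, we would need unrelated proteins under the same driver, since they too can change day/night activity without disturbing period or rhythm strength, and parental controls would miss this. With no added protein production, that concern does not apply. We will use the background-matched parental stock as the reference.

1. We will inspect the records with genotype labels hidden and remove flies that died or whose channels failed. Exclusions will be listed by genotype.
2. For every remaining fly, we will average activity over the light phase to obtain D and over the dark phase to obtain N. The primary outcome will be (D − N)/(D + N) during light-dark.
3. We will fit a one-way ANOVA and use Dunnett's test to compare each deletion with the parental stock. The individual fly will be the unit of analysis, and we will check the residuals for unequal spread.
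4. We will present D and N beside the index to show which part of the cycle accounts for any change.
5. We will estimate free-running period and rhythm strength in darkness. We will then repeat the index analysis as a secondary outcome, assigning subjective day and night according to each rhythmic fly's period.
6. We will report every contrast with its adjusted 95% confidence interval.

If both deletions differ from the parental stock in the same direction, we will conclude that loss of the enhancer changes the daily distribution of activity. If they disagree, we will check the lines for other genetic differences before drawing that conclusion. No additional expression controls are required for this analysis.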